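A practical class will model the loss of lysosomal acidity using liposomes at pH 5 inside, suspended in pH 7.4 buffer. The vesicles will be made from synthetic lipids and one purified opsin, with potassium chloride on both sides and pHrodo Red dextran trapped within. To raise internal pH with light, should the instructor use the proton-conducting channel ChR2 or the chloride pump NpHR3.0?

Choosing a channel because it passes protons is risky wherever something else is pumping them. In HEK293T lysosomes, ChR2 lowers pH unless V-ATPase is inhibited, possibly because it relieves the voltage opposing that pump. NpHR3.0 is the drug-free way to raise pH there.

That reversal needs an active proton pump, however, and the opsin is the only protein in these vesicles. Nothing can drive protons inward against their gradient. When ChR2 opens, they flow out, while potassium entering through the same channel balances the charge.

The instructor should make the natural choice and use ChR2. Record a baseline, illuminate with blue light, and follow the dimming of pHrodo as the interior moves towards the pH of the bath.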